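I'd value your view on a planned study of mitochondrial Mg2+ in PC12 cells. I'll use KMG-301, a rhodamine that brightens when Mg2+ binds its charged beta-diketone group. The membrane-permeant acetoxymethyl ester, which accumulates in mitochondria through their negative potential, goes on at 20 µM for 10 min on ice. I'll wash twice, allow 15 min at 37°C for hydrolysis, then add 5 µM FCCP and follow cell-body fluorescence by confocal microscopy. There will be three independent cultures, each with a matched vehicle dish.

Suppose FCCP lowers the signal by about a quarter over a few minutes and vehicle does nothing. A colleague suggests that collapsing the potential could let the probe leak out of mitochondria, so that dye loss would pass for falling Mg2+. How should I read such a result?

Your colleague's concern applies to dyes such as TMRE, which remain membrane-permeant and stay in mitochondria only while the potential holds them there. KMG-301 uses the potential to get in, as its cationic ester. Hydrolysis then exposes a carboxylate, leaving a polar probe that crosses membranes poorly and no longer depends on the potential for retention. Your washes and 15 minutes at 37°C provide for that step before FCCP arrives, and FCCP carries protons without itself making holes that a dye could pass through.

For leakage to explain the result, a substantial share of the fluorescent probe would have to remain unhydrolysed or escape within minutes despite its charges. Since you measure the whole cell body, dye that merely moved into the cytosol would also still be counted, and would meet broadly similar free Mg2+ there. The flat vehicle traces cover bleaching and spontaneous loss.

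I would read the result as an FCCP-induced fall in mitochondrial free Mg2+, and report its size as a roughly 25% decrease in fluorescence.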